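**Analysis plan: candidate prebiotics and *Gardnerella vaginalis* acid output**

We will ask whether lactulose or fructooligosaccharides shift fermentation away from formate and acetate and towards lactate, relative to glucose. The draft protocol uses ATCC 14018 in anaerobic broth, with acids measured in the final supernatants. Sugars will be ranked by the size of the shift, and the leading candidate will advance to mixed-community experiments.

**Strain.** We will amend the protocol to use UPII 315-A. It secretes formate, whereas ATCC 14018 yields none detectable in anaerobic broth. With the type strain, no sugar could show a reduction in formate, and we might discard a useful candidate as inactive.

**Qualification.** Any additional isolate will first be grown beside UPII 315-A in the glucose medium, with three anaerobic cultures each, for 48 h at 37°C. We will measure OD600 and formate above uninoculated medium. A valid run requires good growth of both and secretion by UPII 315-A. Isolates that also secrete formate will qualify regardless of type status.

**Outcomes.** For each sugar, we will subtract its own medium blank from every acid measurement and calculate the difference from glucose, with a confidence interval. The shift will be the change in lactate/(lactate + acetate + formate), using molar concentrations. We will report OD600 alongside it to expose growth effects, and analyse strains separately.

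**Decision.** The sugar giving the largest reproducible shift in confirmed formate producers will advance, together with those strains.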